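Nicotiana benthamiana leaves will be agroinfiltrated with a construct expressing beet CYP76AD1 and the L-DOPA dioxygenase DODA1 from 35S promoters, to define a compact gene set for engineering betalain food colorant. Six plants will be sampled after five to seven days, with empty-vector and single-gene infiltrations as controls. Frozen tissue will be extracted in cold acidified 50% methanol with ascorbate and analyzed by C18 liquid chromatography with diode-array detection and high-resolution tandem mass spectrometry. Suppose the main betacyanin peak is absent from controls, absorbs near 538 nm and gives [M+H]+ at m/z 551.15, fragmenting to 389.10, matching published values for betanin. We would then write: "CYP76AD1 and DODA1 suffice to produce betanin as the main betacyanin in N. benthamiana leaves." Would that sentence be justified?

Your controls would show that the pigment requires both genes, and cold extraction with ascorbate should limit degradation. The chemistry also fits as far as betanidin, since CYP76AD1 supplies L-DOPA and cyclo-DOPA, DODA1 supplies betalamic acid, and condensation is spontaneous. The loss of 162 from m/z 551.15 to 389.10 would then indicate a betanidin hexoside.

Neither enzyme adds a sugar, though, so that step must come from the host. This is compatible with saying that the genes suffice in these leaves, but it matters for naming the product. In beet, those spectral values point to betanin because beet's own enzymes put glucose on the 5-hydroxyl. Here an unidentified tobacco enzyme would be choosing the position. Glucosylation at the 6-hydroxyl gives gomphrenin I, which has the same formula, the same main fragment and an absorption maximum within a few nanometers. Isobetanin, the C15 epimer, also matches. High mass resolution cannot separate isomers, and a small spectral shift is unreliable against published values obtained in other solvents.

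Betanin may well be the product, but these measurements would not distinguish it from those alternatives. Your C18 column can do so with a suitable gradient and a reference, and you would need no new plants.

The sentence would therefore not yet be justified, as the evidence supports only "a betanidin hexoside." Run authentic betanin or red beet extract alone and co-injected with your sample, using a gradient shallow enough to separate betanin clearly from isobetanin. If your main peak coelutes with betanin without a shoulder, you can write: "Expression of CYP76AD1 and DODA1 suffices to produce betanin as the main betacyanin in N. benthamiana leaves, with glucosylation presumably supplied by the host."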